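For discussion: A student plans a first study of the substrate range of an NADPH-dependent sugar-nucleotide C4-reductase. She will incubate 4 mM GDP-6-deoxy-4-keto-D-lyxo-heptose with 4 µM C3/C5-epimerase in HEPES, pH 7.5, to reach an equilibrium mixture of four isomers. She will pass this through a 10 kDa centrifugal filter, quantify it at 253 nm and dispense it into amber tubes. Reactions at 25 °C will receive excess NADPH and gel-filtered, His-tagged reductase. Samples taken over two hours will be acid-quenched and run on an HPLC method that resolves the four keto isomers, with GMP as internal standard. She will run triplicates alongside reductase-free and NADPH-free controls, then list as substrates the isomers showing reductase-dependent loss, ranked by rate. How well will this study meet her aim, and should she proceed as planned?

Following each compound's disappearance from a mixture identifies substrates only if the compounds cannot turn into one another. Here they are epimers, so that condition deserves attention. The 10 kDa filter should retain the folded epimerase, making substantial carryover unlikely. Chemical decay of the keto sugars should appear in the reductase-free control, and GMP corrects for recovery and injection differences. Absorbance at 253 nm suitably measures their shared guanine. Unequal starting concentrations affect raw rates, but comparing fractional losses handles that for competing substrates.

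The remaining route to interconversion is the reductase itself. Many sugar-nucleotide C4-reductases are related to GDP-fucose synthase, which epimerises C3 and C5 and reduces C4 in one active site. Gel filtration cannot remove an intrinsic activity. If this enzyme retains it, reducing just one isomer would draw down others as they replenish it. She could then list several substrates, ranked partly by epimerisation rate, when only one is directly reduced.

Her controls would not reveal this. The mixture starts at equilibrium, so an epimerase produces no net change in the NADPH-free tube. The reductase-free tube also stays at equilibrium, even if traces of epimerase passed the filter. Both would look clean because interconversion only becomes visible once reduction disturbs the proportions. Selective loss of one isomer would be informative, but loss of several, the result suggesting broad specificity, would be ambiguous.

I am confident that this blind spot exists, though unsure whether her enzyme epimerises. She should proceed with two additions. First, she should incubate the unequilibrated starting isomer with reductase and NADP+, with and without a little filtrate, and watch for new keto isomers. Second, because epimerisation might require bound NADPH, she should identify the reduced products, for example by NMR. Direct reduction preserves the C3 and C5 configurations, so each claimed substrate should yield its own matching product. Without that match, her ranking risks describing which isomers are drained rather than which the enzyme reduces.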